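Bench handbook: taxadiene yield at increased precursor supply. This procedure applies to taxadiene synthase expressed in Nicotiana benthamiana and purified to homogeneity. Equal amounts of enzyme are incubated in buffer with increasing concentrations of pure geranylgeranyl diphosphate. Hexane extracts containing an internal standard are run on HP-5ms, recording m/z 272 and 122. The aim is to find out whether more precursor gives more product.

Integrate the taxadiene peak as usual. False gains arise in leaf extracts when overexpressed HMGR raises a nearly coeluting host compound with the same ions. These reactions contain only purified enzyme and substrate, so that source is absent.

1. Match retention time and ion ratio to a standard, to confirm identity.
2. Run a no-enzyme blank, to check for background and carryover.
3. Divide the m/z 122 area by the internal standard's area, to correct for recovery.
4. Convert with a calibration curve and compare yields directly, because the signal represents the enzyme's product.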